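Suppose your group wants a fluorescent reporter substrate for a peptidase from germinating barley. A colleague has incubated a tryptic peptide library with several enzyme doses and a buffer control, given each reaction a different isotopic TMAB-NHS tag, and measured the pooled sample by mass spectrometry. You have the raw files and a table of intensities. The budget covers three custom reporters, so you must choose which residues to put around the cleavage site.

The usual move is to build a consensus from the most depleted peptides, but that can turn a labeling artifact into an expensive order. Each tag is prepared separately, and its impurities may iodinate tyrosine and histidine or cyanylate cysteine. If your high-dose tag does this, the enzyme appears to love tyrosine. If the control tag does it, real substrates can be hidden.

So search again, allowing +125.897 and +251.793 daltons on tyrosine and histidine, and +24.995 on cysteine. Then comes the step that matters most. Remove every peptide containing any of those residues, even if you see only its unmodified form. That is the very form being drained, and the side product may go undetected. Expect roughly half your list to go.

Now rank the survivors by one minus the ratio of enzyme to control intensity. Design from those that lose at least 60% at the top dose and follow the dose when tags are reassigned.

Does the enzyme dislike the three missing residues? You haven't tested them. To find out, use synthetic substrates or label-free measurements.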